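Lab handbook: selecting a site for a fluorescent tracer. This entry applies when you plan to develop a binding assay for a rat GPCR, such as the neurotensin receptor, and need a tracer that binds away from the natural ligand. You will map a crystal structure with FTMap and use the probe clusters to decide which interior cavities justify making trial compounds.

1. Submit only the seven-helix domain, to both FTMap and FTSite, because either may pick up a useful cavity.
2. Do not require 16 clusters. That soluble-protein benchmark screens out a sizeable minority of genuine GPCR allosteric pockets.
3. Mark cavities containing FTMap hot spots 0 to 2 or matching FTSite's top three. This is the key step, since known interior sites usually rank there even when their counts are modest.
4. In each cavity, sum hot spots with centers under 5 Å apart, and mark any that climb into the top three. Doing so improves the placing of some known sites, although it is not established as a way of finding others.
5. Mark cavities with 16 or more too, because the benchmark's fault lies in what it rejects.
6. Unmark orthosteric and lipid sites, which can outrank the site you need.
7. Treat the marks as leads, since ranking has mostly been demonstrated on modulator-bound crystals. Test trial compounds for binding, and attach the fluorophore once a site is confirmed.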